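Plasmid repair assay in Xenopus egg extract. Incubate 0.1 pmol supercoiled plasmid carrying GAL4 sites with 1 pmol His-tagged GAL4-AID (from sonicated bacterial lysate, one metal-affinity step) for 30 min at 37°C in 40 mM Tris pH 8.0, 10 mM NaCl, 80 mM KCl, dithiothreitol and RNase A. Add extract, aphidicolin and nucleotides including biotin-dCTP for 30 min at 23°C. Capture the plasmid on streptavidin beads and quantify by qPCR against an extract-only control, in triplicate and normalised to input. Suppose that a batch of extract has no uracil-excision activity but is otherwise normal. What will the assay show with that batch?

The beads respond to biotin anywhere in a plasmid, whatever prompted its incorporation. Normally AID converts cytosine to uracil, excision leads to a strand break, and aphidicolin-resistant polymerase beta inserts biotin-dCTP. Without excision, the uracils remain and that entry point disappears.

Bacterial nucleases surviving the single purification step could provide other breaks, and the extract-only control would not account for them. To preserve the signal, however, they would have to label about as many plasmids as AID normally does. Only some tens of nanograms of protein are added, the first incubation lacks the magnesium most nucleases need, and clean nicks made later can simply be ligated. A small background is more plausible than a full signal.

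Mismatch repair could also recognise U:G pairs. It works poorly without an existing nick, though, and its resynthesis relies mainly on aphidicolin-sensitive polymerases, so it should compensate only weakly.

With this batch, normalised recovery of GAL4-AID-treated plasmid should fall to near the extract-only control, possibly with a modest residual enrichment, even though deamination has occurred normally. If substantial enrichment remains, identically purified, catalytically inactive GAL4-AID would distinguish contamination from another response to deamination.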